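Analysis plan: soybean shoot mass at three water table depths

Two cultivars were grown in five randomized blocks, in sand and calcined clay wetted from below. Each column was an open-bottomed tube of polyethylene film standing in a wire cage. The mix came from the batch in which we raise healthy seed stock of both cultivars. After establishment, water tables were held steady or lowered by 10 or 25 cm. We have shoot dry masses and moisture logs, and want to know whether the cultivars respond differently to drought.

The steady-table plants will serve as the well-watered reference, with no adjustment.

That reference would be doubtful if the mix sat directly against PVC, since wick-watered soybean can grow stunted and shallow-rooted in bare pipe. Here the only wall is polyethylene film, the material a protective sleeve would provide. Some calcined clays also cause leaf necrosis and early death, but this batch already carries both cultivars to maturity. The standard analysis therefore applies.

1. Confirm from the logs that moisture profiles settled after each water table change, allowing about four days.
2. Fit log shoot mass to block, cultivar, water table depth and the interaction of cultivar with depth. If columns share a water supply, include that supply as a random effect.
3. Inspect the residuals for unequal spread and outliers.
4. Back-transform each contrast with the control to a ratio, and report percentage loss as 100 × (1 − ratio), with its confidence interval.

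The interaction will test whether the cultivars lose different proportions of their shoot mass.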